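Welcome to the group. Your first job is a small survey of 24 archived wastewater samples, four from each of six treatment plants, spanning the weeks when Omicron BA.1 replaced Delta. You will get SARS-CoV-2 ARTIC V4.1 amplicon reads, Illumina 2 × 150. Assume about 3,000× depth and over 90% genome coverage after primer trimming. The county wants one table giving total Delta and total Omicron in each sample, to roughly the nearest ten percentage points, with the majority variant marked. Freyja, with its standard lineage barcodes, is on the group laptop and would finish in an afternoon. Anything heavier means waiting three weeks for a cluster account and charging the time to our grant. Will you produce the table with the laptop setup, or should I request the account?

What matters is whether anything could move these totals by ten points, and whether more computing would fix it. Delta and BA.1 differ at dozens of sites across the genome, so separating them is an easy case for Freyja. It can be uncertain among close sublineages, but that mostly disappears when I sum them into total Delta and total Omicron. Both have long been in the standard barcodes.

The way a tidy table could still be wrong is if read proportions failed to reflect the proportions in the sample, for instance because Omicron mutations weakened primer binding. That would concern me more with older primers, but V4.1 was the update made to restore BA.1 amplification. Some amplicons may remain biased, yet the estimate draws on many, and over 90% coverage should leave plenty of informative sites for both variants. A heavier method would also inherit the same reads and the same bias.

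Archived wastewater can contain few intact genomes, so 3,000× depth does not mean 3,000 independent molecules. However, severe template scarcity usually produces patchy coverage, which is not what you describe, and a cluster could not recover missing molecules anyway. Recombinants could in principle blur the two categories, but nothing here suggests them at a level that would matter to such a coarse table.

That leaves the majority label in samples caught near the crossover. An estimate of 52% against 48% is adequate for the percentages the county wants, but it cannot establish a winner with any software. Where the leading variant is below about 60%, I will mark it as the nominal majority and note that the split is close.

I am confident the laptop is sufficient, so please don't request the account. I will run Freyja and produce the table in an afternoon once I have the reads.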